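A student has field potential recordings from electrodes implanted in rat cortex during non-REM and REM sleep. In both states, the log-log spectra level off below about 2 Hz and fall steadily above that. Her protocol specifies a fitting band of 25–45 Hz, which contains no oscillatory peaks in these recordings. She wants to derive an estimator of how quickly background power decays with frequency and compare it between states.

Summed currents with finite decay times give a plateau followed by a decline, modeled as P(f) = A/(k + f^χ). Differentiating gives the log-log slope −χ/[1 + (f₀/f)^χ], with knee f₀ = k^(1/χ).

When f₀ lies inside the band, as in human intracranial fits over 1–45 Hz, its movement changes the slope even at constant χ, and f₀ should be the outcome.

Here f exceeds 12f₀ throughout, so for χ near 2, the slope equals −χ within 1%. She can regress log power on log frequency and compare slopes within animals as usual.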